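A Nissl counterstain is meant to identify every neuron in a section, so that gene delivery can be scored. After high vector doses, however, some of the strongest expressers lose that stain, possibly through disrupted protein synthesis, and delivery is understated. Any stain that depends on a cell's health can fail in the cells most affected.

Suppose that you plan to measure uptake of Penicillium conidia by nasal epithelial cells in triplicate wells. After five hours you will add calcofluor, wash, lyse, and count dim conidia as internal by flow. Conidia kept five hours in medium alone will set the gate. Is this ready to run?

The plan assumes that living spores stain equally well with and without neighbours that may inhibit them. The epithelium stands where the vector did, and calcofluor replaces Nissl, except that faint objects here are counted as successes, so the error would run upward.

Aspergillus conidia can stain weakly outside bronchial cells, probably because germination halts, making even time-matched cell-free gates exaggerate uptake. For Penicillium this is only a suspicion, so settle it first:

1. Prepare parallel wells with prelabelled conidia, including an early time with negligible uptake.
2. Fix, and label membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes).
3. In confocal z-stacks, score 100–200 cell-associated conidia per well for complete enclosure.
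4. Adopt flow only if it gives separate populations, matches these counts, and stains visibly external conidia brightly. Otherwise, keep imaging.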